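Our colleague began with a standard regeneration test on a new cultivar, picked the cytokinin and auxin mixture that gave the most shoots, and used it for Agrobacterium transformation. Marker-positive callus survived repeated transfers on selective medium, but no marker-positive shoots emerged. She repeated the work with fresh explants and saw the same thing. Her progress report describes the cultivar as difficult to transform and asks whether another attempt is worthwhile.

Most people would first strengthen the infection or double the auxin. However, surviving marked callus suggests that gene transfer is adequate, and doubling an unsuitable auxin may accomplish nothing. Her original test measured only the needs of untransformed tissue.

Another attempt is worthwhile if it compares media after inoculation and under selection. She should test her present auxin beside a different one, including indole-3-acetic acid if untried. A starting layout is 0.1–0.5 mg/L auxin at intervals of 0.1, combined with 1.5–3.0 mg/L benzyladenine at intervals of 0.5. Close spacing guards against overlooking a narrow response. These amounts have slender support from a single grape cultivar, so promising combinations need repeating.

Explants must remain on their candidate hormones from preculture until shoot formation, since returning them to the old mixture restores the suspect conditions. Each candidate needs roughly 3/p explants to detect a success rate p, spread among infection batches and at least four plates. Independent marker-positive shoots per inoculated explant should decide the outcome.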